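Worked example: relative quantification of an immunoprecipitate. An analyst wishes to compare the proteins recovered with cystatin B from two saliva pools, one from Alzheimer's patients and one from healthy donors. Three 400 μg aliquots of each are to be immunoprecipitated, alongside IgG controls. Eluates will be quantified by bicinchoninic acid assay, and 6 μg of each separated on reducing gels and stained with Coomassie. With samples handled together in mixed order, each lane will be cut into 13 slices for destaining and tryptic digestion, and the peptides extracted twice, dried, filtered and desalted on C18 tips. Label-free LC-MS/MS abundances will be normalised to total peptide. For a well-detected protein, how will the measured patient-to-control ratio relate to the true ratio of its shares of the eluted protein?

It helps to follow one protein molecule from the eluate onwards. It is denatured, reduced and then fixed in the gel, where it waits through staining and destaining. It has lost its fold and its partners by then, but that does no harm, because you only need its sequence and amount. Trypsin then cuts it, and some of its peptides stay in the gel, stick to the tube or filter, or escape the C18 tip.

Those losses can be large, perhaps half or more for some peptides as a rough estimate. However, a given peptide has the same chemistry whether it came from a patient or a control, so its recovery largely cancels in the ratio. A loss affecting a whole lane is removed by normalisation. To fake a twofold change, that protein's recovery would have to differ twofold between groups, relative to everything else. One badly handled slice could do that once, but common handling in mixed order gives it no reason to recur in one group. A molecule at a slice boundary is still counted, provided you sum across slices.

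Our molecule also shares the eluate with the capture antibody, which contributes to both the protein assay and the peptide total. If that contribution differs between pools, the shares of other proteins shift. This is a real change in eluate composition, though, so it doesn't distort the quantity you asked about. It would matter if you wanted binding per unit of cystatin B, for which you would normalise to the bait.

For a well-detected protein, the measured patient-to-control ratio should therefore approximate the true ratio of its shares of the eluted protein, with no systematic bias towards either group and scatter of roughly 20 to 30%. A true twofold difference should read near twofold. That result describes these two pools, with the IgG controls indicating which proteins were recovered specifically.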